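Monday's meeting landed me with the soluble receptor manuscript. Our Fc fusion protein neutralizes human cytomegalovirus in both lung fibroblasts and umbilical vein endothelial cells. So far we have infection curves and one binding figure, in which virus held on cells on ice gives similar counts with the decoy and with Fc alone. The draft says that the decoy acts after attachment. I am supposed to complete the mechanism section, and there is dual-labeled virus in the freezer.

The draft goes further than the figure allows. On ice I may be seeing little beyond heparan sulfate tethering, and a decoy that leaves this alone could still halve what cells hold at 37°C. For now I'll write that cold binding was unchanged and stable attachment remains untested.

I'll start by incubating virus with buffer, Fc alone or a neutralizing decoy dose for two hours at 37°C. Each tube will supply the cold, warm and infection assays, keeping dose and labeling identical. I need both cell types, since their answers may differ.

The cold coverslips get 60–90 minutes on ice, washing and fixation. Heparin goes in as a control, though it vouches only for detecting tethering.

The warm coverslips matter most. Virus goes straight on at 37°C, comes off after 20 minutes, and is replaced by medium carrying the same treatment. I'll fix 100 minutes after that. I won't use protease, because I want particles both on and inside the cells. Their number per cell, treated over control, is A. Then I'll take capsids with no envelope signal as penetrated and calculate their share of the total. That share, treated over control, is P.

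If cold counts drop this time, initial attachment is impaired. If they hold but A drops, I'll suspect stable attachment. Only normal binding at both temperatures with low P would justify the draft as written, and I may well find two effects. A × P should approximate relative capsid delivery, so much lower infection would mean I'm missing something.

To probe the later step, I'll bind virus cold, add decoy, warm the cells and give a short polyethylene glycol pulse. Restored infection, with controls unboosted, would implicate fusion or the uptake before it without ruling out an attachment effect.

Support for this cold–warm mismatch is still sparse, and temperature isn't proven to cause it. I'll include an early time course in case missing particles were simply degraded.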